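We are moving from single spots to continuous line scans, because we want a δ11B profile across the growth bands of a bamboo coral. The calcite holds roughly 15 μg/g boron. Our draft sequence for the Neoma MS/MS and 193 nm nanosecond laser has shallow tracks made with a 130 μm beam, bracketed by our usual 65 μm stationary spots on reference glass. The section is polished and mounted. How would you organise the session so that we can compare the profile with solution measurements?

Your coral beam covers four times the area of your glass beam. On a Neoma MS/MS with this type of laser, expect that to push δ11B upwards, the reverse of what plasma loading predicts and older spectrometers show. Shallow tracks will not protect you, because the rise also occurs without a deep pit. Nor will the pre-cell filter, which removes scattered calcium and argon background but leaves laser-induced bias.

1. Start each session with a clean skimmer cone, as deposits also shift the ratio.
2. Select the beam on the band with least boron. Aim for around 40 mV of 11B on 10^11 Ω amplifiers, which typically brings precision below 1‰. A sound starting range is 50–80 μm at 4.5 J/cm² and 12 Hz.
3. Scan the glass in lines too, at the coral's fluence and repetition rate. Above all, keep the two diameters within 10 μm. Do not adjust either to balance the mass removed, since equal diameters work best even when a carbonate ablates about twice as fast. If the coral needs 130 μm, use that on the glass and verify accuracy again.
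4. Characterise your own system during a session that can resolve shifts below 1‰. With the glass beam fixed, measure a homogeneous carbonate three times each at narrower, equal and wider diameters, first as spots and then as lines.
5. Calculate bias(d) = δ11B(d) − δ11B(matched diameter) and plot it against (d/d_standard)². Expect a plateau below one and a climb above it.
6. Scan secondary standards covering the coral's texture and B/Ca. Their offsets from accepted values should fall within combined uncertainty and be unrelated to signal or B/Ca.

The rise is documented for very few materials on a single instrument, and its slope changes with material and ablation mode. Use your plot to choose settings rather than as a general correction, and repeat it if the laser or tuning changes.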